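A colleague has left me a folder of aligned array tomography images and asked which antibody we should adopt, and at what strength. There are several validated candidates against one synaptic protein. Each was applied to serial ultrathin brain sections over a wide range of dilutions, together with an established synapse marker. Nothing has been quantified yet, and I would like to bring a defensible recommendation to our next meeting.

My instinct is to maximize the fraction of puncta at synapses, assuming that background will swamp the weak stains. But with normalization and a size filter, that fraction can hold steady through a hundredfold dilution even as most synapses go undetected. I need an absolute count too.

I will turn pixel intensities into z-scores within each image and channel, then into probabilities through the standard normal cumulative distribution. After multiplying over 0.2 × 0.2 µm, I will keep signal spanning two neighboring 70 nm sections. Candidate and marker probabilities get combined within 0.2 µm if they colocalize, or 0.6 µm if they are adjacent. One cutoff, initially 0.9 and checked by eye, will serve for everything.

Synapses per volume will answer the question of strength: I will stop diluting before it drops, unless the fraction rises markedly. Synapses per candidate punctum will decide which antibody we adopt, with density as the tiebreaker. Support for a steady fraction is modest and comes from mouse cortex, so I will bring both curves to the meeting.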